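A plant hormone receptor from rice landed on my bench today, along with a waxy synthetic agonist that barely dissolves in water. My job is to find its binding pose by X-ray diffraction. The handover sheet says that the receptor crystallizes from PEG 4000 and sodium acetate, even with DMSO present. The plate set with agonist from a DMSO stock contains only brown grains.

I should change the stock solvent first. I will dissolve dry agonist at 10 mM in 25% Cremophor EL, 24.5% ethanol, 40% PEG 400 and 5 mM Tris-HCl pH 8.0, then pipette 0.2 µl into each 2 µl drop. Those grains are probably agonist that fell out as the DMSO was diluted, spoiling crystal growth, and surfactant may keep it dispersed. Simply using less risks empty sites. Since this mixture is hardly proven, I will compare it with DMSO, including drops lacking receptor and drops lacking agonist.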